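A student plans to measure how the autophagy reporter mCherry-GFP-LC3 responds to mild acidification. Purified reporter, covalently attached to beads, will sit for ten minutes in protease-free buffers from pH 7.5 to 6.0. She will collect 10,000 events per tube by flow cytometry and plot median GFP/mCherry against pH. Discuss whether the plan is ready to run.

**Model answer.** Signal and normaliser undergo the same treatment, which raises the possibility that both will decline and the division will conceal the response. In living cells, this reporter can behave that way because lysosomes first quench GFP and then break down mCherry. Reports are mixed, so cellular flux assays call for a check of the red channel.

That loss requires proteolysis, however, and these tubes contain neither lysosomes nor proteases. The protein is anchored to the beads, and mCherry fluorescence is essentially unaffected over this pH range. Red therefore measures how much reporter each bead carries, while green responds to acidity. The ratio is appropriate, and she should proceed as planned.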